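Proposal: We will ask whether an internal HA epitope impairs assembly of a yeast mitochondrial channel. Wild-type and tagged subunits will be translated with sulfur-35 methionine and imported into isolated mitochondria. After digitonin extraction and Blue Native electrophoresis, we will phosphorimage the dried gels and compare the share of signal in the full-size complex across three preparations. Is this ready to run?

Review: Judging an insertion mutant by a missing native band gave me pause, because detection by binding can fail when the recognised site is altered or covered. Malaria parasites in fixed mosquito guts can escape an antibody altogether, probably because fixation reshapes its site. Likewise, on native immunoblots, both polyclonal and anti-tag antibodies can miss a mutant's complete channel, so those experiments need both probes and a functional test.

That failure, however, requires a probe that has to bind. Your signal comes from radioactive atoms within the subunit, which decay regardless of how it folds or what surrounds it. A labelled subunit counts equally in a large complex and a small one. A reproducible shift towards smaller forms would therefore support impaired assembly or stability. Run it as written.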